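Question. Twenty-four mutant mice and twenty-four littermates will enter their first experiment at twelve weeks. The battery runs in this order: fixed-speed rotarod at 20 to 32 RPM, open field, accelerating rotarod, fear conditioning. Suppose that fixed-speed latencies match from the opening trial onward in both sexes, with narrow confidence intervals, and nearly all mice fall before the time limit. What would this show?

Model answer. An overly easy test can make groups look alike, but these mice fall before the limit, so there is no ceiling effect.

The battery does use one apparatus twice, and subjects accustomed to a demand are often less troubled by it. Earlier accelerating sessions may let mutants compensate so well that a fixed-speed deficit disappears. That requires the practice to come before the measurement. Here the fixed-speed test opens the animals' first experiment, and later sessions cannot affect it.

This is therefore a comparison of naive mice, to be read in the usual way. It supports preserved coordination on this task at twelve weeks, within the stated confidence limits.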